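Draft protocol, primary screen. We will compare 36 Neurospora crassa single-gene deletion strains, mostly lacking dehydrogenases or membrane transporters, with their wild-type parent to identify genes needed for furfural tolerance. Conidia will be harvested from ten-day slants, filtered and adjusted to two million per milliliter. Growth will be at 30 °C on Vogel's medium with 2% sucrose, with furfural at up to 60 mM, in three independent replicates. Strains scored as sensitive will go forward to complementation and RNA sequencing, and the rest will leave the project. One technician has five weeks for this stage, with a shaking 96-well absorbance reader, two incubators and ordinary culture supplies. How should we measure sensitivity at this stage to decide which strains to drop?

The reader is tempting, since 37 strains fit on one plate, but a strain I wrongly drop never comes back. Neurospora forms clumps, surface mats and aerial hyphae, so absorbance soon depends on where the mycelium sits. With a typical extension rate of 3 to 4 mm per hour and a well about 6 mm wide, established hyphae can cross it in two hours. Early readings could capture germination, but later growth would be poorly measured, and replication would not remove a bias from altered morphology. Furfural is also volatile, so neighboring wells risk dosing one another.

Is the throughput even necessary? With a control and two doses, 37 strains in triplicate need 333 agar plates, or 111 per weekly run. Assuming a minute per marking and four markings daily, that is about seven hours a day, which is tight, but splitting each run in two halves it. Ten days for slants, a few for a pilot and three weeks of runs just fit, provided I stagger the slants.

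What would agar miss? Extension rate alone could pass a dehydrogenase mutant that starts late, detoxifies its surroundings and then grows normally. Mycelial plugs would bypass germination altogether. A single final diameter would confuse sensitivity with ordinary slow growth. Following colonies from conidia against each strain's own untreated control addresses these problems, although thinner growth at normal speed could still escape me.

I'm fairly confident that agar is the safer basis for dropping strains. I'll spot equal conidial inocula at the plate edge and track the front over time to obtain both lag and extension rate, dropping only strains whose furfural response matches the parent's on both in all three replicates. I'll choose two partly inhibitory doses in a parent pilot, since 60 mM might stop everything, and keep furfural plates enclosed by dose, with controls in the other incubator.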